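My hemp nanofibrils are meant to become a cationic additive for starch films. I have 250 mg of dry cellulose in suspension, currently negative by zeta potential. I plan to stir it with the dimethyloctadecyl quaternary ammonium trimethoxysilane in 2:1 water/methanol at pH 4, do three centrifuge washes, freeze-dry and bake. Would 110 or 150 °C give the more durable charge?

Switch to pH 8 before worrying about the oven. Give the silane two hours in water at that pH, then 24 hours with the fibrils at room temperature, rechecking the pH after mixing. Wash, dry and try 110 °C first. At pH 4, your three washes can leave no silane to bake, probably because it condenses too slowly. Mild alkali gives lasting charge, along with some aggregates. Evidence across fibril types is lacking, so confirm that your hemp reads positive after an ethanol wash.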